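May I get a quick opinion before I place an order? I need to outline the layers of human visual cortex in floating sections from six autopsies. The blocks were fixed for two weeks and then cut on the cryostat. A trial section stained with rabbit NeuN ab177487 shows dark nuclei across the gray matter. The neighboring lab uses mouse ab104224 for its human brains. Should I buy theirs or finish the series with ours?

Finish with yours. The choice becomes critical after roughly five or more years in formalin, when ab177487 can leave cortex blank although ab104224 still reveals neurons. Your blocks had only two weeks, and your trial shows that the antibody works, which matters more than host species or clonality.

Keep your current dilution, retrieval and development time, and trace the layers as usual. Fixation limits are not consistent across laboratories, so check one section from each donor before staining the rest.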